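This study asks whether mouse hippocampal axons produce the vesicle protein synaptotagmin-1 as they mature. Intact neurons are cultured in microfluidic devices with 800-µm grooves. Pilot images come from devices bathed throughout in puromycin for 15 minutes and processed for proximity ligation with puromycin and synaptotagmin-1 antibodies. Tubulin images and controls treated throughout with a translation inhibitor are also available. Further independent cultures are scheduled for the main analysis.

**Rationale.** The pilot cannot establish where labelled protein originated. Fast transport can span these grooves within the pulse, and global inhibition suppresses somatic and axonal synthesis alike. The primary measurement will therefore use puromycin applied only to axons.

**Conditions.** Each culture will supply sister devices for axonal puromycin (A), somatic puromycin (S), and axonal inhibitor followed by axonal puromycin (B). Pulses will be identical, with lower volume on the treated side and immediate fixation.

**Quality checks.** Both compartments will be imaged. Cell bodies must be virtually unlabelled in A and clearly labelled in S. Target siRNA applied only to axons for about 24 hours should reduce axonal puncta.

**Analysis.** We will count puncta per tubulin-positive axonal area at matched distances, using cultures as replicates. A exceeding B will support local synthesis, more strongly if A also exceeds S. We will gauge crossover as (S − B)/(A − B), since evidence on its size is limited and its mechanism unknown. Large crossover will prompt a repeat with shorter pulses. S will not be subtracted from A, where cell bodies are unlabelled.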